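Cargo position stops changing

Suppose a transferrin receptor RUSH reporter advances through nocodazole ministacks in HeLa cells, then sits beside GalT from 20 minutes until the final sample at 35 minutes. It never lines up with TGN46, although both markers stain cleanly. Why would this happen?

Ministack cargo can look stationary at the trans-Golgi and still enter the trans-Golgi network (TGN) later. The cause is unsettled. Cis and TGN pools may average to a middle position, or much cargo may exit earlier while a slower remainder continues.

Repeat with a 60-minute chase, adding immuno-electron microscopy at 25 and 40 minutes if you need to establish the route. Outcomes differ from lab to lab, so see whether your reporter passes GalT while plenty of Golgi signal remains. If so, adopt the longer chase and do not report bypass.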